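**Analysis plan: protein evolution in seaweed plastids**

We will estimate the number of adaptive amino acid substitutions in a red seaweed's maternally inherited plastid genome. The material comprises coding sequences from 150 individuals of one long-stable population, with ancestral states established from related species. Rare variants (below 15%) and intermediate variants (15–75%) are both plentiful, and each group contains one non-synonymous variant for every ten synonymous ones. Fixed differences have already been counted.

**Rationale.** In genomes that do not recombine, the customary 15–75% window can overstate adaptation. This happens when weakly deleterious mutations are common and ride sweeps to fixation, leaving their trace among the high-frequency variants that the window excludes.

Such mutations reveal themselves through a higher non-synonymous share among rare variants. Our rare and intermediate ratios are both 0.1, so their difference is essentially zero. The pool of harmful passengers needed for this bias is missing, and we will use the customary window. Extending it could admit lingering beneficial variants and depress the estimate.

**Procedure.**

1. We will count non-synonymous (PA) and synonymous (PS) polymorphisms at derived frequencies of 15–75%.
2. Using the corresponding fixed differences, kA and kS, we will calculate a = kA − kS × PA/(PS + 1).
3. We will assess sampling uncertainty by resampling whole plastid sequences, because their sites are linked.

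**Reporting.** The 15–75% estimate will be the primary result. Its counts will be tabulated alongside the counts and estimate for all unfixed variants at or above 15%.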